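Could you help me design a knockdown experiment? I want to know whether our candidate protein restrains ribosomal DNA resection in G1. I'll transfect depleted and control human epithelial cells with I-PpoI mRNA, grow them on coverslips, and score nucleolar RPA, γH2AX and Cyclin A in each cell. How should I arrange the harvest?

Knockdowns often shift cell cycle proportions, but classifying each cell by Cyclin A takes care of that.

My concern is that you're looking for a head start, which lasts only until the controls make up the ground. Brain imagers meet a similar expiry: manganese injected into mouse cortex brightens some targets within hours, then fades by the next day, probably through clearance, so a late scan understates them.

Your control G1 cells will show little RPA for 2 hours but begin accumulating it around 4, possibly because repeated cutting makes breaks persistent. By 6 hours they could resemble depleted cells, and you might dismiss a real restraint.

Fix at 0, 1, 2, 4 and 6 hours, and test your candidate at 1 to 2, when resection normally belongs almost entirely to S/G2. Confirm comparable early γH2AX, then calculate the RPA-positive fraction of damaged cells in each group. Treat G1 signal from 4 hours onward as a separate question.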